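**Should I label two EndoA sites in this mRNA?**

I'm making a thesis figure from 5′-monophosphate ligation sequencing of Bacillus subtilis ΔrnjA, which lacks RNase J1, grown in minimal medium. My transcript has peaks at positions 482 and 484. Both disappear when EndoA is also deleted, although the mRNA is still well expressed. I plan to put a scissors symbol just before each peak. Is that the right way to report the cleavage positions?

Find the original 5′ end with a method that ignores phosphorylation, such as end-enriched sequencing with cDNA circularization. I would expect it at 480, meaning a single cut between 479 and 480.

EndoA generates a 5′-hydroxyl, so its immediate product is invisible in your library. In ΔrnjA cells, something still unidentified clips off two nucleotides and leaves a monophosphate you can capture. That would explain 482, and another round would explain 484. Both of your scissors would then mark trimming products.

You can check the sequence today. Look for EndoA's recognition motif around the proposed cut, then examine 485, which is +6 if 480 is +1. A pyrimidine there is associated with shifts of 2 and 4 nt, guanosine with just 2, and adenosine with additional shifts of 5 or more. Treat this as a hint, since fragment stability may contribute to those patterns.

For firmer evidence, take RNA from a strain missing all four known 3′ exonucleases, dephosphorylate it, and map 3′ ends. One upstream end at 479 would support drawing one symbol.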